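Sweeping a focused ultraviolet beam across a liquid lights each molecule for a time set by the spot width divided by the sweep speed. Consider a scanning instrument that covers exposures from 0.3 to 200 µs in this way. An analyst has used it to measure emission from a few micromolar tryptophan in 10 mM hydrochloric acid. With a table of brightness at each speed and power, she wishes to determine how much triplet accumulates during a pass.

The solution must be changed before such a table can be interpreted. Ordinarily, slower sweeps give dimmer emission because more molecules collect in dark states. Tryptophan in unbuffered acid, however, also brightens during roughly the first 0.5–10 µs of illumination, whether the light arrives as a pulse or as a passing spot. This gain can cancel or exceed the triplet loss, so a standard fit finds too little triplet. Excitation probably drives off the carboxyl proton, leaving a brighter form that is slow to regain it.

Prepare the tryptophan in 40 mM HEPES (0.953 g per 100 mL), titrating to pH 2 with HCl before final dilution. Although normally chosen for neutral solutions, HEPES evidently accelerates proton exchange enough in acid to make the brightening negligible. Tris at 40 mM also serves, but support for it is limited to lower irradiance.

Verify the remedy by repeating the sweeps at full power with buffer concentrations from 0 to 40 mM. The curve must settle to a fixed shape, since a decline alone can hide residual brightening. Then fit the triplet, radical and slower dark state, taking account of the beam profile.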